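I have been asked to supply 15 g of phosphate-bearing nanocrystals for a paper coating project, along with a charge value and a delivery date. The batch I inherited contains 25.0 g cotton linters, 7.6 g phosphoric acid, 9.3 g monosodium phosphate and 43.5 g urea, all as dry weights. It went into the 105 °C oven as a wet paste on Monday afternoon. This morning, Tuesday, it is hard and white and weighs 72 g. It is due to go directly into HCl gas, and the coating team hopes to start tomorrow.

The date depends on when the urea is gone, so I need a mass balance first. The recipe matches the usual 1:0.5:0.5:4.7 molar ratio and totals 85.4 g of dry solids. Subtracting the urea gives 41.9 g, and retained ammonia will add a little. At 72 g, most of the decomposition is still ahead. If I gassed this unwashed solid today, it would blacken almost instantly without any heating, and I would have nothing recoverable to deliver. Its whiteness is no reassurance.

Here is my plan.

1. I will keep it at 105 °C with ventilation and plot its mass divided by 85.4 g. The linear fall should end near 36 hours, but labile products go on decomposing until roughly 55 hours. I want a nearly flat curve around 0.5, so I am reserving the oven through Thursday afternoon. A lightly browned surface is acceptable. Leaving it over the weekend would drive off more ammonia, making it acidic and browner.

2. I will blend it and let it regain about 6% moisture in room air.

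3. I will try a spoonful in HCl first, because the mechanism of blackening and the safe residue level are both unknown. A black spoonful sends the rest back to the oven.

4. I will hydrolyze for four hours at about 1.1 bar. Phosphate consumes acid, so my 25 g of cellulose should retain roughly 4–7.5 g HCl.

5. After flushing the reactor, I will suspend the solid and bring it to pH 6.5. Since I need a titration, I will displace ammonium with 1 M HCl, then wash to under 50 µS/cm and microfluidize.

6. I will check the titrated charge against phosphorus analysis, as high charge blurs the endpoints.

A yield near 70% would give about 17 g, which is enough. I will tell the coating team to expect it next week.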